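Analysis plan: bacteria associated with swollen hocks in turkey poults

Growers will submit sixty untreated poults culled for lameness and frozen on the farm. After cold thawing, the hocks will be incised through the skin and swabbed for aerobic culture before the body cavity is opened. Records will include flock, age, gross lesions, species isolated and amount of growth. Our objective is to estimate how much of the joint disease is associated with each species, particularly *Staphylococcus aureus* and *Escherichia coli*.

Both species can occur on skin and may survive brief flaming in its crevices, so raw isolation rates could overstate their importance. All sites will therefore be cleaned and treated with 70% alcohol before a 2–4 second flame. The burner will be lit only after the skin is dry and alcohol supplies are removed. Each incision will use a separate sterile blade.

We expect appreciable contamination even so. Wherever a bird has an unremarkable opposite hock, it will be sampled first as a control.

The primary analysis will compare each species' frequency in affected and control hocks. Moderate or profuse pure growth of a recognized pathogen with lesions will count as probable infection, and ambiguous cases will go to histology. Inapparent infection in controls may narrow the differences.

The preparation has only tentative support, drawn from piglets. From the first batch we will therefore report mixed cultures divided by hocks sampled in each group, as an indirect measure of contamination. Persistently high values will prompt us to consider aspiration immediately after culling.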